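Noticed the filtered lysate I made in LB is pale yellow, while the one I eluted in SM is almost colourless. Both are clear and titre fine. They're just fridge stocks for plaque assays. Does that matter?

No, that's normal. The yellow comes from the yeast extract and tryptone in LB, which pass straight through the filter. SM is colourless and picks up only a little medium from the plate during elution. Since both stocks are clear and titre well, either is fine for plaque assays.

Keep them tightly capped at 4 °C and away from light, and re-titre if they've sat for a few months. If you want to keep one long term, I'd choose the SM stock, as its magnesium and buffering help many phages stay stable.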